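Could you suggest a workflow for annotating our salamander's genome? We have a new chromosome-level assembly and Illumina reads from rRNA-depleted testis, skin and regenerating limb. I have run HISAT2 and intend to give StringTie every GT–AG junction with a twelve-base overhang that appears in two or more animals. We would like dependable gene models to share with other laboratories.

Add a screen before StringTie. Salamander genomes are rich in repeats, and HISAT2 can invent introns by dividing unspliced reads between nearby copies. These can meet all three of your criteria. Depletion worsens matters by retaining intronic RNA, severalfold in human brain, though you must measure your own rate. Run EASTR per library to compare the sequences surrounding each junction's ends and count their genomic copies. Drop alignments supporting flagged junctions, rather than everything touching a repeat. Flags are only probable artifacts, so compare assemblies before and after, inspecting tandem gene families.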